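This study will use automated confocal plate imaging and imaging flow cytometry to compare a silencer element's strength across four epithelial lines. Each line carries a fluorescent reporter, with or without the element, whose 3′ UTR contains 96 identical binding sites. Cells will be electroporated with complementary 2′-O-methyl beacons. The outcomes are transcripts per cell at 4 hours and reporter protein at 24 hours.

Probe concentration will be fixed per line before outcomes are analyzed. A uniformly generous dose could distort the comparison, because roughly 1.6 µM and above can boost target mRNA and protein in certain lines. That threshold is provisional. Across 0.05-5 µM, we will apply two independent criteria. Matched spots divided by FISH spots must have plateaued at 5 hours. RT-qPCR and protein fluorescence must also match mock-electroporated controls at 4 and 24 hours, since an enlarged RNA pool can still be counted accurately. Only the lowest concentration satisfying both, anticipated near 0.4-0.8 µM, will enter the analysis.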